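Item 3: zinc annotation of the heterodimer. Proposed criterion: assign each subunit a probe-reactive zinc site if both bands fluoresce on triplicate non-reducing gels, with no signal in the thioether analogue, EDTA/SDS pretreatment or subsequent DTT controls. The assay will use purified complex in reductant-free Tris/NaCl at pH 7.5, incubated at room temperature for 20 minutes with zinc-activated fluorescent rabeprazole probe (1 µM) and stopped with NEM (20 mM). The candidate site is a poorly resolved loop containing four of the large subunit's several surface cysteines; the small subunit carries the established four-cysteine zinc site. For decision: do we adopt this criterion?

A fluorescent band shows where the probe ends up, whereas the annotation concerns where it was activated. Zinc promotes conversion of rabeprazole into a thiol-reactive species, which attaches to cysteine through a disulfide. The criterion assumes that activation and final attachment occur on the same subunit.

In this complex they need not. The small subunit has an established zinc site that could activate the probe, and the large subunit presents several surface cysteines within the same particle. Activated probe could reach one of them directly. Alternatively, it could first attach to the small subunit and then move by thiol-disulfide exchange, which is feasible over 20 minutes at pH 7.5. Both bands could then fluoresce even if the large subunit binds no zinc. Using only 1 µM probe limits background reaction but does not reduce the local concentration of neighbouring thiols. NEM suppresses exchange after quenching, including during denaturation, but cannot reverse earlier transfer.

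The controls do not separate these explanations. The thioether analogue excludes noncovalent association of the dye, and DTT confirms a reducible linkage. EDTA/SDS shows dependence on metal or folded structure, but it destroys the established site along with any candidate. Transferred label would pass all three, and would do so reproducibly in triplicate. Four cysteines in a poorly resolved loop make a zinc site plausible, yet if they are free and flexible they are also good acceptors. For that reason, losing the signal after mutating the loop would be ambiguous too.

The criterion should not be adopted as written. The discriminating test is to label the large subunit without the small one, using a folded preparation with no added free zinc and the same controls. If labelling persists, assign the large subunit a probe-reactive zinc site, with the loop as its provisional location. If labelling disappears, or the subunit cannot fold alone, leave it unassigned, since transfer and a site that requires the partner would both remain possible.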